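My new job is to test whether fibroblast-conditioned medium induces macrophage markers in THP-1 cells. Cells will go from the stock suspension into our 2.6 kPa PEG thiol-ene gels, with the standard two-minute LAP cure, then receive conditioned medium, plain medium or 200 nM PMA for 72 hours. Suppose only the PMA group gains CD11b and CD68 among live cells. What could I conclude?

A missing cell type makes me wonder about selective loss, since a procedure can spare cells in one state and kill them in another. Photocuring can leave few survivors among ready-made THP-1 macrophages, possibly through radical injury. Reports disagree, so anyone casting those should check their survival.

That problem requires cells that have differentiated before casting, however. Mine will all be untreated monocytes, which tolerate this formulation, and the radicals will be gone before any treatment begins. The PMA gels would also show that macrophages can develop there and be recovered.

I would take the result at face value: this conditioned medium doesn't detectably induce either marker within 72 hours. I'll run it as written.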